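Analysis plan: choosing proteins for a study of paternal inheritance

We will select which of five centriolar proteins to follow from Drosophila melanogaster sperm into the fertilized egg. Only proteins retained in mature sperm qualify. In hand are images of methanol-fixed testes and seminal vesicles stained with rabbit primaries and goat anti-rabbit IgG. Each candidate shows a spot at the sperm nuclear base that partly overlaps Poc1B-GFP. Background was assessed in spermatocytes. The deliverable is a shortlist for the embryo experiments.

No candidate will be shortlisted from the existing images. Most tested goat and donkey IgG secondaries label the centriolar region of mature sperm on their own, so the shared secondary could account for all five spots. That signal partly overlaps a true centriole marker, and spermatocytes can lack it entirely. Neither existing check therefore establishes retention.

1. Detection will be replaced. All candidates will be restained using an anti-rabbit alpaca VHH, with chicken IgY anti-rabbit as the fallback. Changing the dye or moving from goat to donkey is not a dependable remedy.
2. The new reagent will be qualified on mature sperm. It will be applied without primary, under the experimental incubation and imaging settings, and used only at a dilution that leaves the nuclear base blank. Few VHH and IgY conjugates have been examined, so this step is mandatory.
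3. Slides will be processed together. Fixed, BSA-blocked seminal vesicle squashes will receive primary, be washed, and receive the fluorescent reagent overnight at 4 °C. Three five-minute washes in PBS with 0.1% Triton X-100 and three in PBS will precede DNA staining and mounting.
4. Nonimmune rabbit IgG at matched concentration will be run in parallel, because the primaries might also bind nonspecifically.
5. A candidate will count as retained when its spot recurs in independent stainings, is absent from both controls, and has separate confirmation. That may be loss of signal in sperm lacking the target, or the same localization of a fluorescently tagged version. Poc1B-GFP will serve only to locate the centriole.

Only retained candidates will advance to embryos. Unconfirmed spots will be listed as unresolved, and blank stainings as not detected. A short or empty list is plausible, since most centriole markers are lost as sperm mature.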